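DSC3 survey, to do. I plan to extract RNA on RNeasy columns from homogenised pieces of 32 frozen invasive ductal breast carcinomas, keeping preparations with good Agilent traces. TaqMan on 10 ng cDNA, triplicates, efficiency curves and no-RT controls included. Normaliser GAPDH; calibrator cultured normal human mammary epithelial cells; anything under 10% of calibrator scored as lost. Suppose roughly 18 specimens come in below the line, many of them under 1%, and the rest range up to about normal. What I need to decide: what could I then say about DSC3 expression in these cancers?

These are bulk pieces, so stroma, fat and lymphocytes will add GAPDH with essentially no DSC3. Could dilution alone put a specimen below the line? If the cancer cells expressed DSC3 at the calibrator level, they would have to supply under a tenth of the GAPDH signal to score as lost, and under a hundredth to read below 1%. Carcinoma pieces usually contain a substantial share of tumour cells, and fat and fibrous stroma yield relatively little RNA. A tumour share of roughly 30 to 50% would lower the reading only two- to threefold. That could tip a borderline specimen, but cannot plausibly account for many drops of over a hundredfold.

Good traces, efficiency curves and no-RT controls cover the technical side. Report individual values alongside the cutoff so that the depth of the reduction is visible.

Conclusion: DSC3 mRNA is strongly reduced relative to cultured normal mammary epithelial cells in about 18 of 32 carcinomas (56%), and nearly absent in many of those. The remainder retain expression, up to about the normal level.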